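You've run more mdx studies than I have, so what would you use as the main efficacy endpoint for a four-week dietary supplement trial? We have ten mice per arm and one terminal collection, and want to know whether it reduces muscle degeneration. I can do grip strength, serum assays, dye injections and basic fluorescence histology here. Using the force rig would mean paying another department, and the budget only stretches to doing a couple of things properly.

I'd make the percentage of necrotic muscle area, scored from Evans blue uptake plus morphology, your primary endpoint, with serum creatine kinase second. The dye is cheap, but it also enters leaky fibres that may survive, so less uptake alone shows only reduced permeability.

Inject 1% dye in sterile saline intraperitoneally at 10 µl per gram, 24 hours before collection. Freeze both quadriceps and the diaphragm in cooled isopentane, cut 10 µm sections at three levels, and counterstain laminin in green and nuclei with DAPI. Name quadriceps as the primary muscle beforehand, and score whole sections blind, averaging to one value per mouse. Count positive fibres as necrotic if they are fragmented, misshapen, or surrounded or invaded by infiltrating cells. Report those that look intact and lack infiltrate separately as leaky, since one collection can't tell you their fate.

Damage is patchy, so ten per arm will only reveal a large effect. Match age and sex, spread litters across arms, and use several cages per diet, tracking food intake. In adults, where baseline necrosis is low, a standardised downhill treadmill run before collection can improve the signal if your approval covers it, though some of the extra uptake may be reversible leak.

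Take terminal blood at a consistent time of day, as creatine kinase swings with activity and handling, and check that dye-tinted serum doesn't disturb your assay. If an injection fails, anti-mouse IgG staining across all animals, scored the same way, gives a comparable readout from spare sections.

I'd skip grip strength, which is noisy and says little about degeneration. The rig is only worth paying for if your main claim will be improved function.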